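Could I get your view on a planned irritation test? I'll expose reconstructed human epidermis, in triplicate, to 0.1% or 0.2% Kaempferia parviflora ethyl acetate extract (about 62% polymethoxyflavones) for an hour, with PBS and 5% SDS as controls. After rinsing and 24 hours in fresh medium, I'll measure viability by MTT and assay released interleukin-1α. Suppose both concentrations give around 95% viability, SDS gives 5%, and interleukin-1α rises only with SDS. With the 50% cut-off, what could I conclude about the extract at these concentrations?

You could conclude that the extract is non-irritant at 0.1% and 0.2% in this model after a one-hour exposure. Viability of 95% is far above the cut-off, and SDS shows that the tissues respond.

Might the extract colour or reduce MTT itself? To conceal irritation, residue would have to supply nearly half the signal of healthy tissue. That is implausible for a dilute extract after rinsing and 24 hours in fresh medium, especially as polymethoxyflavones are poor reductants and barely absorb at 570 nm. Doubling the dose also leaves the signal unchanged, and interleukin-1α, which doesn't depend on MTT chemistry, agrees that the tissue is unharmed.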